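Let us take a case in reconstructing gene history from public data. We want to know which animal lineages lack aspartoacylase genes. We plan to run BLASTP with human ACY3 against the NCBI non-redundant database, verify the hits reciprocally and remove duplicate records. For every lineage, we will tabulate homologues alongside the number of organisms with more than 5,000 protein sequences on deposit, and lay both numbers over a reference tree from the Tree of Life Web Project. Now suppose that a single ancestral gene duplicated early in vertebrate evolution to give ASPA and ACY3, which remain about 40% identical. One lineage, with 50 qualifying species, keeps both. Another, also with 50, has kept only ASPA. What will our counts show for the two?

BLASTP responds to sequence similarity, and 40% identity across roughly 300 residues is far above its detection limit. Your ACY3 query will therefore retrieve ASPA as well as ACY3. A lineage that has lost ACY3 will still give strong hits, whereas one lacking the whole family should give none that survive verification. That suits your question about aspartoacylase genes in general.

The reciprocal step needs to match that aim. ASPA sequences will return human ASPA as their best match, so you should accept either human paralogue. Requiring ACY3 itself would turn the counts into roughly 50 and zero, which would describe ACY3 orthologues only. Since you are tabulating homologues, there is no reason to impose that restriction.

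The 5,000-protein cutoff could admit incomplete proteomes, but these should cause scattered omissions. To erase a twofold difference, one lineage would have to be missing about half its genes, and falsely losing a gene from all 50 species is very unlikely. Just count hits from the same qualifying species, collapse isoforms to genes, and set the hit limit high enough to avoid truncation.

You should see about 100 homologues for 50 species in the lineage keeping both genes, and about 50 for 50 in the lineage keeping only ASPA, with small shortfalls from annotation gaps. Both will correctly score as having aspartoacylase genes. The counts show two copies versus one per species, and the reciprocal best matches or a gene tree will identify ACY3 as the missing copy.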